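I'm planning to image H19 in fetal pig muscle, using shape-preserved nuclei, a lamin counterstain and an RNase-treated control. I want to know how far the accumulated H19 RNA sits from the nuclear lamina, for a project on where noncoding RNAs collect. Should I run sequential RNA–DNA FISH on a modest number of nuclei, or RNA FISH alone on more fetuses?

Best answer. People will ask whether your probe is detecting DNA, but the RNase control covers that.

Your plan does resemble a risky kind of experiment, in which a product's location is read as its producer's. If the product can leave and stay visible, the producer gets mapped to the wrong place. That is a real problem with H19 in this tissue, where about three quarters of single spots lie away from both loci, probably after migrating. A spot alone cannot locate the allele.

But that error requires an inference about the gene, and you are asking where the RNA collects. A focus far from its locus is just as valid an observation as one beside it. Choose RNA FISH alone, measure from each focus's centre to the lamina in three dimensions, and spend the saved effort on more fetuses.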